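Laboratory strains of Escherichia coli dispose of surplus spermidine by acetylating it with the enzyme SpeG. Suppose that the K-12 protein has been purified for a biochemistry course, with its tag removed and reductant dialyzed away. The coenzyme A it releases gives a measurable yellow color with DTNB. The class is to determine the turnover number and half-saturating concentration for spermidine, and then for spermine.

Include the polyamine being tested in every enzyme dilution, using 4 mM for storage and 0.4 mM for a 40× working stock. Pre-incubate at each test concentration until longer waiting no longer changes the rate, then start with acetyl-CoA. Count the 10 µM final carryover as substrate.

Polyamine also binds between SpeG subunits, where it may prime the enzyme. Adding polyamine-free enzyme last can understate catalytic efficiency about a thousandfold and make spermine curves sigmoidal. The mechanism is unproven and homologs may differ, so compare primed and unprimed enzyme under otherwise identical conditions.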